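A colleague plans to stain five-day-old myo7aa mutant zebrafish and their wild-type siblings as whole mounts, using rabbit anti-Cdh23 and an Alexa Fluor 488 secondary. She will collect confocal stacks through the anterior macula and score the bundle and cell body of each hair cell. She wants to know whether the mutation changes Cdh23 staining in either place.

Most people would start with this stain, and its labelled bundles would reassure them. However, it misses cell-body Cdh23 even in wild type, so the drastic reduction of that staining in mutants stays hidden. A compartment that starts blank cannot show a loss.

She should replace the Alexa secondary with a biotinylated one, followed by avidin-biotin-peroxidase complex and fluorescent tyramide. Together, these reveal the pool. She should develop both genotypes identically, confirm that wild-type cell bodies stain, and score them separately from bundles. I recommend going ahead with that change.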